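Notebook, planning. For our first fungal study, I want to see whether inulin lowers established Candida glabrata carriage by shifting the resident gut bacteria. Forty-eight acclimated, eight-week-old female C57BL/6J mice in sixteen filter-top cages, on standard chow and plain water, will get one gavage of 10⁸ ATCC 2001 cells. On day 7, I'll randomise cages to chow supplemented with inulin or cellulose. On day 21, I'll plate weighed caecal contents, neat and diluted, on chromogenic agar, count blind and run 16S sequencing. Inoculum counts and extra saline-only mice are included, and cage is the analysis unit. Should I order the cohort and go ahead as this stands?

Before ordering, I should picture what will actually be on the day 21 plates. Inulin can enlarge the caecum and change its water content, while cellulose adds bulk, so either could shift counts per gram. That should be modest beside the order-of-magnitude changes I care about. Could inulin feed the yeast directly? C. glabrata uses a narrow range of sugars and is unlikely to attack the polymer itself. Coprophagy will spread organisms between cagemates, but randomising and analysing by cage already covers that.

The resident bacteria are more troubling. I am keeping them intact because they are my proposed mechanism, but they will also be acting on the inoculum from the first day. Conventional adult mice generally resist Candida colonisation, which is why sustained carriage models usually rely on antibiotics. My animals get standard chow, plain water and a single gavage. Even 10⁸ cells may simply pass through, falling to around the detection limit before I change the diets. Nothing in my plan shows that carriage exists on day 7. Inoculum counts only confirm what went in, saline controls only show background, and plating neat cannot rescue a comparison between two groups of zeros.

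Adding antibiotics by reflex would create another problem. They would probably secure colonisation, but by removing many of the anaerobes that I want inulin to act on. I could end up with countable yeast and no fair test of my hypothesis. Persistence does vary with the strain and the supplier's microbiota, so failure is not certain, but I think it more likely than not, and we have no fungal work of our own to suggest otherwise.

I will hold the full order and first gavage six mice from the same supplier, in three cages, under the planned conditions, plating faeces through day 21 and caecal contents at the end. The cohort goes ahead only if carriage stays high enough to measure a tenfold fall. Otherwise, the colonisation model needs redesigning first.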